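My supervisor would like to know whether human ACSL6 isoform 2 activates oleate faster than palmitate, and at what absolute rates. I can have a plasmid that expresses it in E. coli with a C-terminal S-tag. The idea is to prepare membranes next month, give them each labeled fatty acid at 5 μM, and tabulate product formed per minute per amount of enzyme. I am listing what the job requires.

A new construct goes at the top of my list. With 5 μM oleate, that S-tag fusion runs about ten times slower in E. coli membranes than an N-terminal hexahistidine fusion. I cannot assume palmitate is affected equally, so even the ratio might mislead me. Nor can I say whether the trouble is the S-tag or the end it sits on.

I will clone the full-length sequence behind an N-terminal hexahistidine tag, with a stop codon directly after its last residue. Since other labs' results are mixed, and my new tag could have its own effect, I will also make untagged and C-terminal hexahistidine versions in that vector.

Each gets separate cultures and three independent membrane preparations. I will measure initial rates with both fatty acids at 5 μM and at saturation, keeping Triton X-100 below 0.1 mM. After subtracting empty-vector rates, I will normalize using one anti-ACSL antibody. Once the untagged enzyme is clearly above background, my table will use a tagged form that matches it or, failing that, the untagged values.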